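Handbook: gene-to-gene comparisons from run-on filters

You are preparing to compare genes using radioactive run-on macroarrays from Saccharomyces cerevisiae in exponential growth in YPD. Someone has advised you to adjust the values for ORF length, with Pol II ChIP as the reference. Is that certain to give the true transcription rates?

No. It removes the excess length trend, but overestimates long genes if they carry a larger share of arrested polymerases, which only ChIP detects.

1. Convert DNA-normalized run-on and ChIP to log2 z-scores, so they share a scale.
2. Fit each against ORF length by lowess, separately for each probe design, because signal jumps between designs.
3. Subtract the run-on curve minus the ChIP curve from each run-on score, because run-on falls more steeply with length even after DNA normalization.
4. Compare genes using these adjusted scores.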